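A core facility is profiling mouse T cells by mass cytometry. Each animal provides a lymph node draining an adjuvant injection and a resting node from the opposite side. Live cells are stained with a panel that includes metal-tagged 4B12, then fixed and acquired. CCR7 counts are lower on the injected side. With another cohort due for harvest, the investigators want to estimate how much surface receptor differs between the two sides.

Most people would first divide one side's counts by the other's. Consider, though, what generates those counts. With R surface receptors, of which a fraction m is hidden from 4B12 by bound chemokine such as CCL19, the background-subtracted median is approximately

S = kR(1 − m),

where k is the signal per accessible receptor. The ratio between sides thus reflects abundance only if m is equal, which inflammation makes doubtful.

Removing ligand harmlessly gives S(acid) ≈ kR, so

m ≈ 1 − S(mock)/S(acid).

Treat this as a rough index, and compare abundance using S(acid).

To obtain both terms, split each chilled, unfixed suspension. Mock-wash one half. Give the other ice-cold 0.2 M acetic acid with 0.5 M NaCl, neutralize immediately in cold buffered medium, and wash twice. Stain identically, with viability and minus-4B12 controls.

Support for masking is uneven between laboratories, so verify that CCL19 loading on ice dims control cells. Within about 15–60 seconds, select the shortest exposure that reverses this without reducing viability, lineage staining or unloaded cells' CCR7. Any surviving gap may reflect internalization or reduced synthesis.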